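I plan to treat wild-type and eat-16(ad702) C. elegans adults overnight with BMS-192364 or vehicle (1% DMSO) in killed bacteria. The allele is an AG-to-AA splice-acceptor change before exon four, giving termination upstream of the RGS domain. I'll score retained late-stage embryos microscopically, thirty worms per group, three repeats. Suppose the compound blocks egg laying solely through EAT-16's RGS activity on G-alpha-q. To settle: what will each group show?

Let's follow an embryo. It is fertilised, enters the uterus and keeps developing until it is laid, normally at an early stage. G-alpha-q promotes laying, and EAT-16 restrains it by speeding GTP hydrolysis. If the compound works through that restraint, wild-type embryos stay inside longer and reach the late stages we count.

Now we follow the mutant transcript. Could some functional EAT-16 survive the splice change? Worms can occasionally use a damaged acceptor or a nearby alternative, but we would need enough in-frame, RGS-containing protein to support the drug response. Given termination upstream of that domain, the main product lacks the required activity, and a trace of normal splicing is unlikely to restore a substantial block.

Where else could our embryos go? Some could hatch inside during overnight retention and drop out of an embryo count. That might trim the treated wild-type number, but embryogenesis takes roughly fourteen hours at 20 °C, so younger retained embryos will still be passing through late stages. We can note internal larvae as we score.

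We also have a low mutant baseline, because these animals lay eggs early and may produce fewer. Could that hide a block? They would have to make almost no embryos, since any held for several hours would become late-stage. Seeing eggs laid during treatment would confirm that the supply continues.

We therefore expect wild type on vehicle to carry a normal load of early embryos with few or no late ones, and wild type on BMS-192364 to show a clear accumulation of late embryos. The mutant on vehicle should have a relatively empty uterus with almost no late embryos. The treated mutant should look essentially the same as its vehicle control, continuing to lay because it is resistant to the compound.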